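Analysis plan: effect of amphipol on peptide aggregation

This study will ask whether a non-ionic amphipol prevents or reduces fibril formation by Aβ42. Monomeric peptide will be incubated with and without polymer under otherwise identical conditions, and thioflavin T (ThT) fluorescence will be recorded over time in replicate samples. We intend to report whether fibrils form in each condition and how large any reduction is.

Low fluorescence in a polymer sample will trigger negative-stain electron microscopy. With an eightfold mass excess of non-ionic amphipol at pH 9.0, Aβ42 gives little ThT signal at 24 hours despite abundant fibrils. This is not established at neutral pH or for other mixtures, where we will treat it as a possibility to check.

Samples will be incubated until the polymer-free control forms fibrils, which means 24 hours for 150 μM peptide at pH 9.0 and 37°C. We will dilute each to 15 μM, adsorb 5 μL on a glow-discharged carbon grid for one minute, and stain with 0.75% uranyl formate for one minute. Several fields per sample will be compared. Visible fibrils will exclude complete prevention. Small spheres will not be scored as oligomers, since empty amphipol particles are similar in size.

The cause of the mismatch is unsettled. The polymer may coat fibrils and keep the dye from binding, but that explanation is untested. It may instead reduce fibril mass, because even a minority of the peptide can make a grid look full. Imaging is required in either case, and the second possibility is why images will not be used to estimate amounts.

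For quantification we will try pelleting, which is not validated for this mixture. We will first confirm that, with polymer present, preformed fibrils pellet and fresh monomer does not. After the control plateaus, we will read both conditions against matched blanks, centrifuge, and measure total and supernatant peptide by HPLC, taking the difference as pelleted peptide.

If polymer lowers fluorescence clearly more than pelleted peptide, we will quantify without dye. If both decline proportionally, we will report reduced aggregation. If neither declines, we will retain ThT. This comparison tests for under-reporting and cannot establish its mechanism. We will report the presence of fibrils from microscopy and claim partial inhibition only from a dye-free measurement.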